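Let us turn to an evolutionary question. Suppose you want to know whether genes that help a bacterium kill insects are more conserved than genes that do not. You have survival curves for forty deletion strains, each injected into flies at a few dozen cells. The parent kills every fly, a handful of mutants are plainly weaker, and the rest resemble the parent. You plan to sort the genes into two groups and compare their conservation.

Your comparison depends on those labels, and the "no role" group may contain real contributors. Even a few dozen cells can overwhelm a fly so thoroughly that mild defects vanish. The plainly weaker mutants prove only that large defects show. So before sorting, dilute the parent threefold at a time until it kills about 90–95%. Retest the apparent negatives there and at triple that dose, alongside the parent, confirming inocula by plating and waiting for late deaths. Count genes whose loss reproducibly matters only at the lower dose as smaller contributors, and then compare conservation.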